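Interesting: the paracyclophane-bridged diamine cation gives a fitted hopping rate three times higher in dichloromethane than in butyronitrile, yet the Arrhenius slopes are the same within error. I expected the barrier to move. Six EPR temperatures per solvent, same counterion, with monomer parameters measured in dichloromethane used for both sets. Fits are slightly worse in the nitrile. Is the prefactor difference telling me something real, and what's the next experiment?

I wouldn't interpret it yet. My first suspect is the borrowed monomer parameters, since an incorrect width or coupling can shift the rates with little change in slope, and your nitrile fits are worse.

1. Measure the monomer in degassed butyronitrile at the same six temperatures and refit. This is the next experiment. If the fits stay poor, check whether the monomer width hides proton couplings, which hopping also averages. If so, exchange them explicitly and refit the monomer's residual width first.
2. Check the slope uncertainties. A factor of three is only 2.3 kJ/mol at 250 K, which could hide within them, so fit both sets with a shared prefactor.
3. If the gap survives, change the counterion or add inert salt. Ion pairing in dichloromethane could raise its barrier, masking the larger solvent reorganization expected in the nitrile.

Only then would I test for solvent dynamics, using a nitrile series with similar polarity but different relaxation times.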